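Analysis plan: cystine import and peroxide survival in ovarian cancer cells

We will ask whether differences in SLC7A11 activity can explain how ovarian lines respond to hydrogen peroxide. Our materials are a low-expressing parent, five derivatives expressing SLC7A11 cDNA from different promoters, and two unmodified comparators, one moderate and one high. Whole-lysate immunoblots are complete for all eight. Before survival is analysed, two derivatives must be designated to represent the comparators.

Group assignment will rest on transport. Assignment by densitometry would probably leave both groups below their intended activity, since introduced SLC7A11 tends to yield less uptake at a given band intensity. Competition for the trafficking partner SLC3A2 is the suspected cause.

All eight lines will undergo a parallel [14C]cystine assay while unstressed, using a linear-range incubation and erastin specificity controls. We will calculate:

Fold uptake = background-corrected counts per cell ÷ parental background-corrected counts per cell.

A derivative will be designated moderate or high when its value matches the corresponding comparator. We expect its band to exceed that comparator's, and this will not justify exclusion. If none reaches a target, we will generate stronger expressers.

A secondary analysis will plot uptake per unit of total protein against normalised band intensity. The shortfall is known only from a few tagged lines, so no preset adjustment will be used.

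Finally, each derivative's peroxide response will be checked against its comparator's. Misassignment could reverse our conclusion, because moderate uptake can protect while high uptake can increase death.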